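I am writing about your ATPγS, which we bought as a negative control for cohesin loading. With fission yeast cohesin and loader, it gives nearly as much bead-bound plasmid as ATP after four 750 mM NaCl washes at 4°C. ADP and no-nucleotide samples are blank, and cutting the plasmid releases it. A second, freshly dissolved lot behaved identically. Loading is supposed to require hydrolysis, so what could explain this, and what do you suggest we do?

You are most likely seeing a loading intermediate. Without hydrolysis, nucleotide-bound cohesin and its loader enclose DNA before it enters the main ring. This enclosure survives cold salt washes and releases cut plasmid, just like loaded cohesin, but comes apart in warm, concentrated salt.

We suggest splitting the washed beads from each condition. Incubate half in nucleotide-free buffer with 500 to 750 mM NaCl at 32°C for 60 minutes, and keep half in that buffer on ice. Save the supernatants, wash once more in cold high salt, rinse and elute. The ATP signal should largely persist while the ATPγS signal falls toward background. Check that cohesin stays on the beads and the released plasmid is intact. ATPγS may not behave exactly like other analogs, so include ADP with beryllium fluoride (which is highly toxic) as a reference for the intermediate.

If the ATPγS signal survives warming, it may be real loading. Many ATPases hydrolyze ATPγS slowly, and a long incubation can let a slow reaction catch up. Compare ATP and ATPγS at 2, 5, 15, 30 and 60 minutes, stopping with cold high-salt buffer containing excess EDTA and including the warm step. Slower loading with ATPγS would fit slow hydrolysis. Trace ATP is less likely given two matching lots, and the usual major impurity, ADP, is inactive in your assay. Ion-exchange HPLC can check for contaminating ATP.

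Another test, if you can obtain the protein, is cohesin with Walker B glutamate-to-glutamine substitutions in both heads, which binds ATP but barely hydrolyzes it. It also forms the intermediate, so it needs the warm step too. For routine negative controls, keep using ADP and no nucleotide, and count only DNA that survives warming as completed loading.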